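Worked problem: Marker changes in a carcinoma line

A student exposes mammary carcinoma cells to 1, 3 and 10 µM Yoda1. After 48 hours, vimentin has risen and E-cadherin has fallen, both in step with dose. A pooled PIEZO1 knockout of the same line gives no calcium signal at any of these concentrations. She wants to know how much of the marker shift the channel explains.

Neither observation answers her question. Off-target effects also grow with dose, and a recording lasting minutes cannot exclude other actions over days. PIEZO1 loss frequently eliminates slow Yoda1 responses, including those at four days. However, protein changes can be only partly reversed even where early transcription is clearly reduced. Evidence for such persistence is limited and laboratories differ, so dependence must be established locally.

Knockout and scrambled-guide cells are treated in parallel, with time-matched vehicles, in at least three independent experiments. Calcium loss is verified at each passage, while ATP and EGF confirm general responsiveness. Every early transcript and late protein then receives its own retained fraction:

R = log(treated/vehicle in knockout) / log(treated/vehicle in control)

Zero denotes full dependence and one denotes none. If a fourfold rise became twofold, R would be 0.5, and only half the log response could be assigned to PIEZO1. Report uncertainty and the genotype-by-treatment interaction, matched by experiment, and confirm with siRNA.

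Because pools may contain functional cells, a residual should be called off-target only after it persists in validated null clones.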